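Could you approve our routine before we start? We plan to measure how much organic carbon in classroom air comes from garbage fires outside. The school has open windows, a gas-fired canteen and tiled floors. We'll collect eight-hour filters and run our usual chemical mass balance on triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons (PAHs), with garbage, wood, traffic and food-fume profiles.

One thing needs changing. Something in your building produces the signals you'll fit, yet has no term in the model. Whichever included term resembles it tends to get the credit. In brain imaging, activity associated with confidence can be assigned to an option's value when the regression contains only value.

Your missing term is the canteen's flame, as distinct from its food. I suspect its PAHs will inflate garbage, making you blame the neighbours' fires unduly.

Outdoors, triphenylbenzene fails to anchor garbage in this kind of fit. Leaving out gas at 1–2% of organic carbon can add about half to the estimate and trim unapportioned carbon, with little warning from R² or χ². The likely reason is that gas emissions carry so much PAH per unit of carbon. Indoors this needs testing. Include a gas combustion profile in your base run, then remove only that profile and report the change in every source.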